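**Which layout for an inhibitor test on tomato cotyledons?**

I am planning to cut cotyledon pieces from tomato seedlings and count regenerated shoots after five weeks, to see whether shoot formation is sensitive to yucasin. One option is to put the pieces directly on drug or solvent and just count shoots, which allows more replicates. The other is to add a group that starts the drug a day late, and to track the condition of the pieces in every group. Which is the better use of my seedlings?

**Accepted answer**

Take the second option. A piece that has died produces no shoots, and neither does a healthy piece whose regeneration is blocked. Extra replicates of the shoot count will never tell you which you have.

There is a specific reason to check with yucasin. In Arabidopsis somatic embryogenesis, bent-cotyledon Columbia embryos on B5 all die when placed on it straight after dissection, probably because exposure begins so soon. If they spend one day without it, they survive well enough to assay. Tomato cotyledons may share neither the sensitivity nor the benefit of waiting, which is what your extra group will reveal.

Here is how to run it:

1. Cut one batch of pieces and distribute them evenly among three groups.
2. Put group A on your regeneration medium with yucasin. Start B and C on that medium with the matching amount of solvent.
3. After a day, transfer A to fresh yucasin plates, B to plates with the same yucasin dose, and C to fresh solvent plates. Moving them all keeps the handling equal.
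4. At one week, count the living pieces.
5. At five weeks, count shoots and record which pieces are alive and growing.

Should A alone die, use the one-day delay from then on. Should A and B both die, the delay isn't enough, so try reducing the dose or replacing the stock. If C dies as well, troubleshoot your handling, medium and solvent. If all three stay healthy, you can treat from cutting at that dose and put future seedlings into replication.

Growing pieces with fewer shoots than C are evidence of reduced regeneration under either schedule, whereas dead pieces leave the question open. Spend this batch on the three groups, and choose your schedule from the survival counts.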